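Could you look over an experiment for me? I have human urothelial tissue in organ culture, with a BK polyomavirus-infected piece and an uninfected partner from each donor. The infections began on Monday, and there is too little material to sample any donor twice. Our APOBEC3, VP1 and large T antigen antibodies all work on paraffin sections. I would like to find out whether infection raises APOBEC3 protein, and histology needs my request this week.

Leave the cultures until roughly 21 days after infection before fixing them. APOBEC3 becomes detectable as infected cells break down and are extruded, so stopping at one or two weeks risks a false negative, however convincing the viral staining. Shedding should still leave you ample infected cells.

Request APOBEC3 and VP1 co-labelling at several depths. Compare the antigen-negative cells bordering extrusion sites with your uninfected tissue, as induction is concentrated there. Support for this exact day is slim. If you find viral protein without extrusion or APOBEC3, give later donors longer while their controls remain healthy.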